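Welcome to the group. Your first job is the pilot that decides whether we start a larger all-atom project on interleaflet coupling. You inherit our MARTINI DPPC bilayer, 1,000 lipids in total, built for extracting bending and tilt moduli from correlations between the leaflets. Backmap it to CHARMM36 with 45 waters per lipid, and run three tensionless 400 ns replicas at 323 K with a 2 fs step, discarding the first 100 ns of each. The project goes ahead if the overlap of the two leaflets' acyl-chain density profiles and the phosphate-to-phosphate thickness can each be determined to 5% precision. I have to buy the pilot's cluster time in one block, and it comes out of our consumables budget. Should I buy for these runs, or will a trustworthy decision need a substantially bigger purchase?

We'll retain 900 ns across three replicas, so let's ask whether anything makes that too little. Bending moduli need good sampling of slow, long waves, but thickness and chain overlap are mainly local properties, averaged here over 500 lipids per leaflet. Chains in fluid DPPC typically rearrange over nanoseconds to tens of nanoseconds, giving us dozens of effectively independent samples. Five percent of a typical 3.9 nm thickness is about 0.2 nm, a generous margin. Overlap will be noisier, but benefits from the same averaging.

Could the replicas agree merely because they inherit the same MARTINI structure? Local packing and area should relax within the discarded 100 ns, and a symmetric, single-component bilayer needs no slow mixing or flip-flop. Gel formation would change that, but 323 K is about nine degrees above DPPC's melting point and is a standard fluid condition for CHARMM36 with its usual settings. Our 45 waters per lipid provide full hydration.

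The inherited size does matter in another way. With a typical area of 0.63 square nanometres per lipid, our patch is about 18 nm wide and can undulate, whereas an ordinary density profile uses a flat reference plane. Chains from opposite leaflets can then appear at the same height while being far apart laterally. We risk an overlap that is precise but inflated, and longer runs would not remove that bias. Measuring heights from the local midplane deals with it using the same trajectories, at almost no cost.

Would the larger project need finer precision to distinguish conditions? Perhaps, but our agreed decision rests on 5% for this one bilayer, and nothing here calls for substantially more sampling.

Buy for the three 400 ns runs as specified, and we'll calculate the profiles relative to the local midplane. I'm very confident that this is enough for thickness, and fairly confident for overlap.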